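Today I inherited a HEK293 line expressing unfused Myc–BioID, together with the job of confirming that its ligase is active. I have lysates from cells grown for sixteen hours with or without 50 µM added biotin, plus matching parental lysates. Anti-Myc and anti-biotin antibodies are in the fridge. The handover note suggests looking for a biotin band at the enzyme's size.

Before using an enzyme as its own substrate, I should ask whether it labels itself. Unfused AirID would mislead me here, because it can be fully active without a detectable band, and I would need an acceptor-tagged substrate to check it. This line expresses BioID, which does self-biotinylate. The suggested blot will do, and sixteen hours is a suitable labelling time.

I will load equal amounts of all four lysates, locate BioID with anti-Myc and probe a matching blot for biotin. I am looking for a band at the Myc position that strengthens with added biotin and is absent from parental cells. The parental lanes will also identify endogenous biotinylated proteins. Additional labelling across the BioID lane would be unsurprising for a free enzyme.

If that band appears, I will record the ligase as active, without claiming anything about specificity for a bait. If Myc is strong but the band is missing, I will check the biotin stock and detection reagents, then take seriously the possibility of a faulty enzyme.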